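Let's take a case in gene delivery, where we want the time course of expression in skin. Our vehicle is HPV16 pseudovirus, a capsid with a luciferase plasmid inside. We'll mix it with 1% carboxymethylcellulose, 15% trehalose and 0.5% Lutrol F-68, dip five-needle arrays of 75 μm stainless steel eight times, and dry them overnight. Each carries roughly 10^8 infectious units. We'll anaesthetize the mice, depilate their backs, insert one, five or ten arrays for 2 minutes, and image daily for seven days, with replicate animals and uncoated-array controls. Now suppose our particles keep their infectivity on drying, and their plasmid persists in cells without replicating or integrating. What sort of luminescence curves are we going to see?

We might first ask whether two minutes is long enough to unload the needles. The coating is a thin film, mostly trehalose, which dissolves in tissue fluid within seconds to a minute or two, so much of the inserted material should come off. Even if half stayed behind, we would deliver roughly 5 × 10^7 units per array, lowering the curves without changing their shape.

Timing depends on the cells. Papillomavirus entry is slow, and the plasmid reaches the nucleus during mitosis, so expression takes a day or so to build. The main targets are keratinocytes dividing around the punctures. These differentiate and are shed over roughly a week, carrying their unreplicated plasmid with them, and luciferase itself lasts only hours.

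We should therefore see transient humps, with light appearing at the insertion sites by about day one, peaking around days two to three, and falling substantially by day seven. Five and ten arrays should give progressively higher curves with similar timing, while uncoated controls stay at background.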